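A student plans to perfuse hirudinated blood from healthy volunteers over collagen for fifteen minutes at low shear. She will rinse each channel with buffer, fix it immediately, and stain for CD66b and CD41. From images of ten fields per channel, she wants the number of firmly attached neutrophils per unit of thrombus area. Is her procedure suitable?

**1. When does rinsing mislead in this kind of preparation?**

It misleads when the readout is live crawling. Healthy neutrophils favor the upstream direction in slowly flowing blood, but washing the blood out at 200 s⁻¹ or stopping flow slows them and erases that preference.

**2. Which fact settles her case?**

She is counting fixed cells at an endpoint. Neither crawling speed nor direction is measured, and the rinse removes unattached cells that she wants to exclude.

**3. What should she do?**

She should rinse, fix, stain and count as planned, treating every channel alike.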